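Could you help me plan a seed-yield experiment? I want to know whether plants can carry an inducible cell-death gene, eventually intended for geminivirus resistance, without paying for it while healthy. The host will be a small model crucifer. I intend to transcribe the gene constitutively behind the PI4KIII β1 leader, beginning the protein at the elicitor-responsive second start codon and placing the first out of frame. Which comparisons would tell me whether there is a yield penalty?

Revise the cassette before growing plants for yield. Your junction permits resting expression, probably through ribosomes passing the first start, and with a cell-death payload such designs cause lesions and fitness costs in stable Arabidopsis. You would be measuring an avoidable penalty.

Use the entire 576-nucleotide leader and give its first start a strong Kozak context. Between the starts, add a 15-nucleotide spacer of five histidine codons, plus one thymine as the frameshift. The gap becomes 19 nucleotides. Include both context and spacer, since partial designs still leak. Fuse the gene at the second start, with no additional start in the junction and no stop in the first start's frame ahead of the payload.

In stable Arabidopsis, this arrangement remains inducible and carries the cell-death protein HIR1 without lesions or reduced seed weight. Some resting HIR1 persists in agroinfiltrated Nicotiana benthamiana, so assess your own stable lines. Choose those in which elicitor raises protein but not mRNA, then compare their untreated growth, lesions and seed weight with wild-type plants grown alongside.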